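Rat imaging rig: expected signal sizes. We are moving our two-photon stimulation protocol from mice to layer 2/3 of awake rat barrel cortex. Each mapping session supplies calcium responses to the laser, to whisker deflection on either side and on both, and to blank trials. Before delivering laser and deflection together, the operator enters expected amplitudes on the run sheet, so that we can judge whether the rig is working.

1. Enter the undiscounted laser response plus whisker response for strongly driven, contralateral-preferring targets. In mice, such cells roughly reach that total despite sensory inhibition, so a blanket allowance would set their benchmark too low.

2. Identify them on separate mapping trials, to avoid selecting on noise. Use the ROC area between sides for preference. For responsiveness, double the deflection-versus-blank ROC area and subtract one.

3. For untuned and ipsilateral-preferring targets, enter the total minus a provisional 0.1 ΔF/F. These cells bear the shortfall. A touch-insensitive group giving 0.28 with the laser could give only 0.18 during deflection on a perfectly healthy rig.

4. Calibrate before failing any session, because these expectations rest on limited mouse evidence and may not transfer to rats. Interleave laser, whisker, paired and blank trials, then subtract each class's paired response from its total. Repeat after changing indicator, power or timing.

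5. Plot that difference against responsiveness. If the pattern carries over, it will fade towards zero in the best-driven cells.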